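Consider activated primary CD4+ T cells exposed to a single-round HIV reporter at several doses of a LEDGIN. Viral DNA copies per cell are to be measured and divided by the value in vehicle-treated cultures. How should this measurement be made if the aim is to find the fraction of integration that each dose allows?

Most people would harvest on day 7, after unintegrated DNA clears. But late copies equal day 3 copies times retention, R, so:

Late fraction of vehicle = early fraction × R(dose) ÷ R(vehicle).

Retention cancels only if it is equal. Vehicle copies fall sharply over this interval, while copies with CX014442 above its IC50 persist. The multiplier therefore exceeds one, and the drug looks weaker.

Measure background-corrected, CCR5-normalized Alu-LTR copies on both days, and calculate R at every dose. Report both curves, adopting day 3, whose greater accuracy is still an assumption, as your integration estimate.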